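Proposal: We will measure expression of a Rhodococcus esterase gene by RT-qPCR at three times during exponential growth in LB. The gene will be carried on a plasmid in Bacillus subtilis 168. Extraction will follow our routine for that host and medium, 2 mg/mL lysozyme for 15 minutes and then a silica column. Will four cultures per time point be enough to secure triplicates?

Review: The number of spares depends on how often extraction fails, so I paused at seeing a mild digestion near the name Rhodococcus. A treatment set for a susceptible target can fall below the threshold of a tougher one and yield nothing. Rhodococcus cells can withstand this digestion, although they reliably give intact RNA after an hour in 40 mg/mL lysozyme at 37 °C, followed by a column.

That problem requires a dose to be moved to a new target. Here only the gene has moved. The wall to be digested belongs to Bacillus, for which the routine was established. Keep the digestion as written, and go ahead with the usual one spare per triplicate.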